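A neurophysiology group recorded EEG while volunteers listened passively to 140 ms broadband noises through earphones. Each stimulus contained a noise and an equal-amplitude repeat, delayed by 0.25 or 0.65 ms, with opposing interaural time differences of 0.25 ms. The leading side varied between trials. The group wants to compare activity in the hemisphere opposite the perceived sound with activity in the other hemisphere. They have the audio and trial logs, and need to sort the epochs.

A wrong side label reverses the hemispheric contrast, so derive the labels from what each ear receives.

Let T be the interaural difference and D the delay. The lead-side ear receives copies at −T/2 and D+T/2, and the other at T/2 and D−T/2. Equal sinusoids of frequency f separated by τ sum with gain 2|cos(πfτ)|. The respective gains are therefore 2|cos(πf(D+T))| and 2|cos(πf(D−T))|.

For D = 0.25 ms, the second expression equals 2 throughout. No frequency favors the lead, so label these epochs with the lagging side.

For D = 0.65 ms, the first nulls fall near 560 Hz on the leading side and at 1,250 Hz opposite. Judging by 500–750 Hz would select the lag, but the imbalance keeps reversing across frequency and apparently exerts little pull.

That leaves timing. Long-term phase is neutral, but each swell within a cochlear band arrives in the lead first and lingers in the repeat. Rises thus tend to carry the lead's direction, and emphasizing them plausibly explains why the overlap itself favors the lead. Label these epochs with the leading side.

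Individual perception near the reversal is uncertain, so confirm both labels with a short judgment task before averaging.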